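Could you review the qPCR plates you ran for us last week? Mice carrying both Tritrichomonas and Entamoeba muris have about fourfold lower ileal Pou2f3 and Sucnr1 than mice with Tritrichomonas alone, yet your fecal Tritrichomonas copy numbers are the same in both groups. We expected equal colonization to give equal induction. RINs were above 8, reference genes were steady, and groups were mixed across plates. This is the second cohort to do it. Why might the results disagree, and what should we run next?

My best bet is that both results are right, and that Entamoeba reduces Tritrichomonas in the cecum without changing fecal counts. Stool may reflect shedding more than the resident population, and cecal burden is the better guide to ileal tuft cell transcripts. I haven't rechecked the raw curves, but your controls and two concordant cohorts make a plate artifact unlikely.

Alternatively, the same number of protists may yield less succinate, or Entamoeba or accompanying bacteria may dampen the host response. I would run these in order:

1. Quantify Tritrichomonas in about 150 mg of cecal contents and in stool from the same mice, using absolute qPCR with an extraction spike. Banked cecal material may give you a first look. Ileal contents give erratic qPCR results.
2. Plot each mouse's transcripts against cecal burden, accounting for sex. Lower burden with both groups on one line would support my explanation without proving cause. A gap at comparable burdens suggests another mechanism.
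3. Count DCLK1-positive cells along a distal intestinal roll. Both transcripts mark tuft cells, so their decline probably means fewer cells.
4. If burden doesn't explain the gap, measure ileal succinate, since cecal levels can stay high despite a weaker response. Lower levels suggest reduced production or increased consumption.
5. If both burden and succinate match, give uncolonized and Entamoeba-only mice 150 mM succinate in drinking water for a week. Weaker induction with Entamoeba indicates host suppression, though this dose could mask partial inhibition.

Collect contents before flushing, at a consistent time of day, and use several cages per group. If the groups come from separate breeding lines, add purified Entamoeba cysts to half of a Tritrichomonas-colonized set of littermates to test whether the effect transfers.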